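A mouse's knees can light up on a PET scan days after an injection of cells labelled with radioactive zirconium. Few cells need be there. Dying cells shed the metal, which circulates and lodges in bone. Imagers deal with this by giving a metal-binding drug, so that loose label is excreted.

The general point is that a marker able to part from its source will advertise that source wherever it lands. Now try a different bench.

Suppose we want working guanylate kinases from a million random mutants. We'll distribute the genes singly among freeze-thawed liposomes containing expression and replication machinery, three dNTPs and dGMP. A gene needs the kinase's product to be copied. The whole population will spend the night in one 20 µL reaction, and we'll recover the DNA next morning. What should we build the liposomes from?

For the labelled cell, read a liposome with a good kinase. For the metal, read its nucleotide product, and for bone, a neighbour with a broken gene. You'd predict that the neighbour could pass as a producer. With ordinary phospholipids, inactive genes do amplify in such company, probably because nucleotides get out, charge notwithstanding. We would recover many duds.

The imagers clear away what escapes. Our first move differs, because the producer needs to keep its product: we tighten the bilayer. Use 30 mol% cholesterol, with DOPC, DOPE, DOPG and cardiolipin at 35, 25.2, 8.4 and 1.4. On limited evidence, expect the producers' advantage roughly to double, with some cross-feeding left.

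Then measure what's left. Make active and inactive liposomes separately, and incubate them alone and mixed equally after the last thaw, with DNase outside. Ask by qPCR whether inactive DNA does better in the mixture. Do this in replicate, with and without cholesterol, before committing the library.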